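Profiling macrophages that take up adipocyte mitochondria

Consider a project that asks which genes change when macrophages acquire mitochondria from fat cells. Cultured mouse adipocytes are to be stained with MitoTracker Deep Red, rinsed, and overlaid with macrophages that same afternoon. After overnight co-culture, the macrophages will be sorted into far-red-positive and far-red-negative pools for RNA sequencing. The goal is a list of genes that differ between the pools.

A hasty gene list could describe macrophages that readily take up dye and attribute their traits to mitochondrial uptake. Donors used soon after staining can pass MitoTracker passively, and a sorter cannot tell how fluorescence arrived. Deeper sequencing will not repair wrongly assigned pools.

Plan to stain the adipocytes the preceding day, wash them extensively, rest them about 24 hours without dye, and wash again before adding macrophages. As this interval is unproven for adipocytes and for cytometry, test it before making libraries.

Condition medium for the whole co-culture period with adipocytes rested for 1 or 24 hours. Filter it, apply it to macrophages, and read them at the sorting settings against a control given medium from unstained adipocytes. Staining confined to the 1-hour sample supports the full rest, and staining in neither suggests that a short one may serve. Staining in the 24-hour sample calls for trying less dye, longer washout or genetic labeling.

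To address dye exchange through direct contact, verify uptake with adipocytes expressing a mitochondrially targeted fluorescent protein. Then sort and sequence using the schedule that left the positive gate at background.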